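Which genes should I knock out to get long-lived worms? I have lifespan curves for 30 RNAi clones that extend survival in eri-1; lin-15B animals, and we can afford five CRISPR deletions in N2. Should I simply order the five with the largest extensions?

Before ordering, rerun your candidates in both strains together, testing for shorter as well as longer life against each strain's empty vector. Many extensions will shrink in N2, and an occasional one could become a substantial reduction, although evidence for such flips is sparse and comes from another readout.

Treat repeatable effects with confidence intervals on opposite sides of zero as their own category. Dilute those clones in the sensitized strain to test knockdown depth, then compare gut with neuronal silencing if needed. Either cause matters, because a deletion removes the gene completely and everywhere.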